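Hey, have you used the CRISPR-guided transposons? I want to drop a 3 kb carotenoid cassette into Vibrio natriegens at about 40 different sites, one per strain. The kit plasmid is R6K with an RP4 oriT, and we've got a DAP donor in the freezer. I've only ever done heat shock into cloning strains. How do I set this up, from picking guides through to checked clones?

I haven't used them myself, but this should work. Assuming your kit is type I-F (VchCAST):

- Choose unique 32 nt spacers beside a CC PAM, avoiding essential genes. Insertion occurs about 49 bp beyond the target.
- Clone the cassette between the transposon ends once, then add spacers. R6K needs pir+ hosts, including your donor.
- Transform the donor, supplying 0.3 mM DAP.
- Wash both cultures, mix 1:1 and spot on LB with DAP and 2% NaCl, overnight at 30°C.
- Select for a marker inside the transposon, without DAP. Test antibiotic concentrations first, as V. natriegens tolerates kanamycin.
- Restreak, PCR both junctions for orientation, and confirm backbone loss. Sequence final genomes for off-target insertions.

Pilot three sites, and keep plates at room temperature, since refrigeration kills this species. If colonies are scarce, check recipient survival against a donor-free spot before adding more donor, as excess RP4 donors can kill some hosts by repeated mating.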